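A signature is only known to be unique among the things on which somebody tried it. Two examples from today's reading bring this home.

Listeria is routinely typed by a pattern of PCR bands. Some strains have gained or lost marker genes while keeping their surface antigens, so they give the pattern of serotype 1/2b and inflate its count. Repeating the PCR repeats the error.

When rat fat stromal cells are reprogrammed toward myelin-forming cells, the marker O4 seems to announce success. Yet one factor, Sox10, induces it without full conversion. Myelin-associated glycoprotein together with branched shape is a better guide. In both cases, outsiders pass the usual test.

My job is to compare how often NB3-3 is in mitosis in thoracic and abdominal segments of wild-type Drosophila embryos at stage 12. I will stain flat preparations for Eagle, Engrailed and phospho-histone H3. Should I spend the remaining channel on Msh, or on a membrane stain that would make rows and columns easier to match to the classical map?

My equivalent of the bands, or of O4, is "Eagle-positive in row three, column three". That works in the abdomen, but a different occupant elsewhere would pass just as well. Sharper outlines would only help me pick it more consistently, and I would report its divisions as those of NB3-3.

The thorax does have such an occupant. It holds five Eagle-positive neuroblasts per hemisegment to the abdomen's four, and the additional, Msh-positive cell, provisionally NB3-4, takes that very position. So Msh gets the channel. I will exclude the Engrailed-positive pair and score mitosis in the remaining Msh-negative neuroblast, expecting it one place further laterally in the thorax.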